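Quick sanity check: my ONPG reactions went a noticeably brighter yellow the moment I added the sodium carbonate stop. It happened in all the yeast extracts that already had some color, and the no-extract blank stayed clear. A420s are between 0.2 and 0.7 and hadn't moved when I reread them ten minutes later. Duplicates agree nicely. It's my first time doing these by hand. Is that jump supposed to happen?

Yes, that jump is supposed to happen. The o-nitrophenol released from ONPG is strongly yellow only when deprotonated, and at the assay's pH of about 7, only around half or less is in that form. Carbonate raises the pH to about 11, which both stops the enzyme and brings out the full color.

Your clear blank, stable readings and matching duplicates are just what you want, and 0.2 to 0.7 is a good range. Go ahead and calculate activities from the stopped readings, using each tube's time from adding ONPG to adding carbonate.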